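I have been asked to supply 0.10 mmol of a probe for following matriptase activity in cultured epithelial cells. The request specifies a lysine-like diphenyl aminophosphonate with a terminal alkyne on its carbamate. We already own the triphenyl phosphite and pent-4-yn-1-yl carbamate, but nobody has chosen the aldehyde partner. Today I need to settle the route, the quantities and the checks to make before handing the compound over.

The natural first attempt would be Boc-protected aminopentanal, with a second Boc added to stop it cyclising. That would leave me with 5% or less from the condensation, possibly because the Lewis acid takes one Boc off again. Phthalimide would expose my esters to hydrazine. I will carry the nitrogen as an azide, which should give something like 60–70%.

First, I will heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. I must extract into ether and wash out inorganic azide before any dichloromethane, acid or copper is involved. Small organic azides can explode, so I will keep the scale low, use a shield and distil nothing.

Second, I will oxidise to 5-azidopentanal with Dess-Martin periodinane in dichloromethane, allowing 4 hours from 0 °C to room temperature.

Third, I will stir the aldehyde, carbamate and phosphite for 16 hours at room temperature. Triphenyl phosphite calls for catalytic copper(II) triflate in dichloromethane, whereas a 4-acetamidophenyl ester would need boron trifluoride etherate in acetonitrile. I will keep reductants out, since they could trigger azide-alkyne cycloaddition.

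Fourth, I will treat the purified product with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, supply water to hydrolyse the iminophosphorane, and filter off the beads.

My yield estimate is thinly supported and covers only the condensation, so I will pilot everything. If the reduction gave one half, I would need 0.10/(0.60 × 0.50), or about 0.33 mmol of aldehyde, with further allowance for the first two steps.

Infrared spectroscopy should show that the azide has gone, and NMR and mass spectrometry should confirm the alkyne and both phenyl esters. Before cell work, I will run progress curves, jump dilution and inhibitor-pretreated controls, because a gel band alone cannot establish irreversible binding.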